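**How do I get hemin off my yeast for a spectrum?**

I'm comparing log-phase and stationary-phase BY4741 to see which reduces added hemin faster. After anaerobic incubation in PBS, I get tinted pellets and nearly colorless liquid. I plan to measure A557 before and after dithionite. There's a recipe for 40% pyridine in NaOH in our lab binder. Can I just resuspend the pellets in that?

Use **10% pyridine in 0.2 M NaOH**, 600 µL per pellet, for just 1–2 minutes, then spin the cells out immediately. Only then bring pyridine to 20%, by mixing 500 µL supernatant, 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. Stay anaerobic and skip any ferricyanide.

Putting 40% straight onto yeast makes A557 creep upward, exaggerating reduction, probably because lysing cells spill reductants. With 10–20%, it holds fairly steady despite the NaOH. The evidence is modest, so confirm that your own readings agree over 15 minutes.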